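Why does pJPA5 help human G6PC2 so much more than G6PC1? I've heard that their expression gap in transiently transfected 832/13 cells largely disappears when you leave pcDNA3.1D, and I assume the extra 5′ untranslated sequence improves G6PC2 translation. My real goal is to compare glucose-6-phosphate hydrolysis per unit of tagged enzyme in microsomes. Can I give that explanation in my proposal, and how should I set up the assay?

**Best answer:** You can rely on the effect, but its cause hasn't been established. From pcDNA3.1D, G6PC2 accumulates far less than G6PC1. In pJPA5 it rises greatly while G6PC1 rises modestly, and they end up about level. The added untranslated and linker sequence could favor one coding sequence, as you suggest. Alternatively, pJPA5 could just be stronger, with G6PC1 already close to the most the cells can accumulate.

Your assay doesn't depend on the answer. Staying in pcDNA3.1D, though, could lead you to write off G6PC2 as too scarce to measure, when the shortage depends on the construct.

Clone both into pJPA5, keeping the tags, and transfect them in parallel. Include control cells and a catalytically dead mutant that expresses normally. Blot dilutions of the microsomes to match the amounts of tagged enzyme, then subtract control-cell background from each rate. Expect detectable G6PC2 activity, with G6PC1 still far more active at similar abundance.

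In the proposal, call the expression gap vector-dependent and specify pJPA5 for both enzymes.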